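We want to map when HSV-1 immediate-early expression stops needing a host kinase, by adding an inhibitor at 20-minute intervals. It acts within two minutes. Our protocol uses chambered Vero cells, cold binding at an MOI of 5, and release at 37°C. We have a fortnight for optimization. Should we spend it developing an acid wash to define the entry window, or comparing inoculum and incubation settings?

Slow drug action would usually be my first concern, but two minutes is small beside your intervals. What matters more is that you are using time since a trigger as a stand-in for progress. That works only if everything triggered advances at a similar pace. Otherwise, an intervention catches some individuals before the critical step and others after it, however precise the trigger was.

In your cultures, expression will begin over some three hours. Each addition will therefore hit a mixture of stages, and a brief requirement for the kinase could look prolonged. Acid washing hasn't been tested for this purpose, but I would expect little from it. Even with nuclear entry tightly aligned, the middle half of cells takes about three quarters of an hour to switch on, probably because of events within the nucleus.

Spend the fortnight on your second option, since synchronizing HSV-1 entry does not synchronize expression. The largest gain comes from 39°C. An MOI of about 20 also shortens the interval from first to median onset, though it hardly tightens the middle half. Bind for an hour at 4°C, rocking every 15 minutes, and wash once with cold PBS. In small chambers, add one volume of ice-cold medium, immediately followed by four at 42°C, and call that time zero.

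The evidence rests mainly on a heat-responsive reporter, so compare your native gene at both temperatures, and run time-matched mocks because heat affects the host. Then hold the cultures at 39°C throughout, prewarming every inhibitor addition.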